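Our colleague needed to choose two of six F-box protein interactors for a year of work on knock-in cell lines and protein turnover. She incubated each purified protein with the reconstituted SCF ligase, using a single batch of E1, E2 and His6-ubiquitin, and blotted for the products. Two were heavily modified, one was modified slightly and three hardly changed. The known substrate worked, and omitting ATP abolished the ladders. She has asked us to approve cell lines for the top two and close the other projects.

The shortlist should wait until all six proteins have been compared using untagged ubiquitin. With His6-ubiquitin, a good substrate can look nearly inactive while another substrate of that ligase reacts normally. Using one reagent batch cannot remove a penalty that depends on the substrate, and the known substrate may simply be insensitive. She could be abandoning her best candidate.

The quickest diagnostic is to test the four weak proteins beside a strong one, with tagged and untagged ubiquitin at the same concentration and no other change. Selective recovery of a weak protein reveals a biased screen. Similar improvement in weak and strong proteins suggests a general tag or stock defect. No improvement directs attention to the E2, folding, ligase binding or a missing priming modification. A Flag-ubiquitin arm would help show whether any effect is particular to His6, although Flag cannot be assumed harmless.

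For the selection itself, each reaction should contain 75 µM untagged ubiquitin, 0.2 µM candidate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP. She should run Cdc34 and UbcH5b as separate series, each with controls lacking ligase. If the UbcH5b series is slow, she can use 1 µM E2 and 150 nM ligase.

She should incubate at 30°C and quench samples in SDS buffer at roughly 0, 2, 5, 15, 45 and 90 minutes. Substrate antibodies will give the unmodified band intensity, U, which must be unsaturated. Conversion is 1 − U(t)/U(0), and its initial ligase-dependent slope should set the order. Ladder darkness is unsuitable because each antibody responds differently.

Support for this bias is sparse and does not establish how common it is, so the same two proteins may win. Checking costs little beside a year of cell work, which will still be needed to establish regulation.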